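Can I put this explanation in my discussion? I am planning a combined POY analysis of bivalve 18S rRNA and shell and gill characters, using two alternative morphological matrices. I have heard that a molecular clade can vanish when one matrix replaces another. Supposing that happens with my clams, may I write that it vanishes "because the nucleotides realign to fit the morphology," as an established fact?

Separate the observation from its explanation when you write that sentence. If the tree and implied alignment differ between matrices, say so flatly. Realignment to accommodate morphology is the likely cause of such clade losses, since alignment and tree are selected together, but it is not established. Freely aligned sequences might instead support the clade so feebly that morphology just outweighs them.

Also, the effect is known from chelicerate SSU and LSU D3 under parsimony in POY 4.0, so check it in your bivalves. Run each matrix under equal costs, once with all sites free and once with structurally aligned sites fixed and only ambiguous regions optimized. Analyze the sequences alone as well, to identify what combination removes.

Even if the constrained trees agree better, you will not have proved the mechanism. That protocol also alters fragment boundaries and the treatment of helices, either of which could contribute.

Should the clade disappear, write: "This clade depends on the morphological matrix and remains unsettled. Realignment to accommodate morphology is a likely explanation, although weak molecular support may simply be outweighed."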